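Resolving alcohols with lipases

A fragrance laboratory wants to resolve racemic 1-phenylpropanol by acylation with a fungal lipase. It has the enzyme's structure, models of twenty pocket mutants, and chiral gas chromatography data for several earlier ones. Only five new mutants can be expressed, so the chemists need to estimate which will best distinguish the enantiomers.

The customary screen counts near-attack conformations in molecular dynamics, but classical simulations never reach a partly formed bond. Here a phenyl group crowds the reaction site, and the clashes that select an enantiomer may appear only at the transition state. Even converged counts may then do no better than guessing.

Compare transition states directly. Build a cluster of 300–350 atoms containing the acylated serine, remaining catalytic residues, oxyanion hole, alcohol and pocket lining. Cap cut bonds and fix selected boundary atoms. For each enantiomer, optimize the acyl-transfer transition states with B3LYP-D3(BJ)/6-31G(d,p). Add zero-point and SMD solvation corrections (dielectric constant 4) to 6-311+G(2d,2p) single-point energies.

Using the highest transition state on each path, calculate ΔΔE = E(unwanted) − E(wanted). At low conversion, the product's enantiomeric excess is approximately tanh(ΔΔE/2RT). Choose large positive gaps with accessible barriers.

The supporting evidence is limited and concerns epoxide hydrolysis. Test both counting and clusters against characterized lipase mutants, including ones with reversed preference, before trusting either.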